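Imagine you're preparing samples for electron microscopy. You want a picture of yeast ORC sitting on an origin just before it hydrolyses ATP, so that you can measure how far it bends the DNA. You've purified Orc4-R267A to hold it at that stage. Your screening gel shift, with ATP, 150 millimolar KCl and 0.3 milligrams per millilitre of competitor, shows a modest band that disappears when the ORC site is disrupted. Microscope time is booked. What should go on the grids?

A shifted band forms when ORC holds its origin despite the salt and all that competing DNA. A little sequence-specific binding happens without nucleotide, and ATP normally multiplies it about sevenfold. In this buffer, your mutant gets no such lift. It can give a lovely footprint in gentle conditions, but here its band is about what you'd get with no ATP at all. So you can't assume that those particles, or their bend angles, represent the normal state before hydrolysis.

Put wild-type ORC with ATPγS on your grids. That combination binds about as well as wild type with ATP, while hydrolysis is held back.

First, run one more gel, because our knowledge of this defect in yeast comes from a single origin. Give each protein ATP, ATPγS or an apyrase-treated mix without nucleotide, staying below saturation. Divide the single-ORC signal by that signal plus free probe, and confirm that wild type binds comparably with either nucleotide. Then check turnover across your preparation time, since ATPγS does get hydrolysed slowly. Now you have a sample worth imaging.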